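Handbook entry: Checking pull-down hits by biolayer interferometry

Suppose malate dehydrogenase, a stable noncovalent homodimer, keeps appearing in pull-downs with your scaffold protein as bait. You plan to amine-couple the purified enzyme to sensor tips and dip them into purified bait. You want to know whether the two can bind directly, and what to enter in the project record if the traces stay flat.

Most people would first swap which protein sits on the tip, but that still tests the intact dimer. In surface plasmon resonance, commercial glutathione S-transferase misses truncated prostacyclin synthase in both orientations, yet the immobilized transferase binds once a pH pulse halves its signal. If your enzyme shares this behavior, which needs checking, flat traces could cost you a partner.

1. Couple the enzyme and an unrelated dimer sparsely on separate tips, aiming for attachment through one subunit. Record loading.
2. Test bait up to 25 µM, and an unrelated protein separately. Avoid acid regeneration to preserve the untreated comparison.
3. If nothing binds, pulse both tips and return them to buffer. Try 10 mM glycine, pH 3, for 30–60 seconds as a first guess.
4. Confirm that loading halves, as losing one subunit predicts. Otherwise, adjust coupling or step toward pH 2.
5. Retest both proteins at 0.1–1 µM, then higher. Comparable binding in either control means stickiness.

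Downgrade a hit that stays blank. Accept specific, concentration-dependent binding once a folded monomer made without acid reproduces it.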